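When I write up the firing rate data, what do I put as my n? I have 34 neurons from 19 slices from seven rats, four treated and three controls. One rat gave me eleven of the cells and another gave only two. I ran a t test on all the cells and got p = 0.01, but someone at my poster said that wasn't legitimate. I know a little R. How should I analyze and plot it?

Your n for the treatment comparison is seven rats, four treated and three controls. Cells from one rat aren't independent, so the t test on 34 cells probably overstated the evidence. Report all the levels: "34 neurons in 19 slices from seven rats," broken down by group.

I'd fit a mixed model, which uses every cell without letting the rat with eleven count as eleven independent observations. With one row per cell and unique rat and slice IDs, run:

```r
library(lmerTest)
library(emmeans)
m <- lmer(rate ~ group + (1|rat) + (1|slice), data = d)
e <- emmeans(m, ~ group, lmer.df = "kenward-roger")
summary(pairs(e), infer = TRUE)
```

Install pbkrtest too, for the Kenward-Roger correction, which matters with so few animals. Check the residuals with plot(m), and if their spread grows with the mean, use log rates, or square roots if you have silent cells. A singular fit means a variance was estimated as zero. If that's the slice term you can drop it, but keep rat.

The simpler alternative is to average each rat's cells and run a Welch t test on the seven means. That is legitimate and makes a good cross-check, although it weights the two-cell rat as heavily as the eleven-cell one. Avoid Mann-Whitney here, because with four versus three it cannot reach a two-sided p below 0.05. Choose your main analysis before seeing the results.

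For the figure, make a SuperPlot: show cells as small, pale points colored by rat, overlay each rat's mean as a large point, and add the model's group estimates with 95% confidence intervals. This also reveals whether one animal drives the difference.

Your p value will probably rise. Report the effect size and confidence interval either way, since a wide interval means the effect is uncertain, not absent. If you can collect more data, additional rats will help much more than additional cells.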